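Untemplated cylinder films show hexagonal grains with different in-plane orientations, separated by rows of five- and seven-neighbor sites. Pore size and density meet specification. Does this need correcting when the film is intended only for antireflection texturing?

No, this doesn't need correcting. Differently oriented hexagonal grains, bounded by rows of five- and seven-neighbor sites, are the normal result when cylinders assemble without a template.

At typical block copolymer spacings of a few tens of nanometers, visible light sees the porous layer as an average medium. Its reflectance depends on pore fraction, depth and profile, and rotating the lattice changes none of these. The boundaries disturb local density too little to cause appreciable scattering, so longer annealing or guiding patterns would add effort without a useful optical gain.

Keep the present recipe and put the effort into depth. For a simple porous layer, aim for an optical thickness of a quarter wavelength and an effective index near the square root of the substrate's index. On glass at 550 nm, that means roughly 110 nm of depth and an index near 1.23. If you need broadband or wide-angle performance, deeper, tapered features work better.

Take one piece through the full process and measure its reflectance beside an untextured control, using an integrating sphere if haze matters. On a transparent substrate, blacken the back with an index-matched coating or account for its reflection, which can otherwise hide much of the improvement. If the spectrum meets your target at the center and edge, the film is ready to use.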